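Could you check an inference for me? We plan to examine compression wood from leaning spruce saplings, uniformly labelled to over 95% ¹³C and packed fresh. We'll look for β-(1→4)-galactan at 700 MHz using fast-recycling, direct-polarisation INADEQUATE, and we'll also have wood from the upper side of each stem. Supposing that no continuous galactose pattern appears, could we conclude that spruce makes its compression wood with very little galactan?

Most people would first ask whether you have enough adjacent ¹³C pairs, but your enrichment settles that. My concern is that you would infer absence from a method that sees molecules well only in one physical state. A plentiful polymer can almost vanish from such a measurement when its surroundings restrict its motion and broaden its lines.

This happens in severe compression wood of young pine, where galactan is relatively immobile and disordered even without drying. For spruce I can only suspect it, but you would risk calling a galactan-rich tissue galactan-poor.

To find out, compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra at 2 s and 20 s delays. Sharp galactan signals favoured at 2 s would justify your INADEQUATE. If the carbohydrate signals stay broad, record CP proton-driven spin diffusion spectra with 30 ms mixing on both sides of the stem. Scale them on cellulose at 89 ppm, then subtract the upper, opposite-wood slices from the compression-wood slices at 78.5 and 69.5 ppm, the C4 shifts of 4-linked and terminal galactose. Look for full galactose patterns that survive changes in scaling, and base any claim about amount on sugar analysis.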